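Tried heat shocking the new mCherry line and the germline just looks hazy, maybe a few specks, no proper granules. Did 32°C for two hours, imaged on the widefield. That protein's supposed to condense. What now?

My first bet is that out-of-focus light is hiding the granules, since the gonad is thick and widefield gives a lot of haze. Try a confocal or spinning disk, or take z-stacks with a 63x or 100x oil objective and deconvolve them. Dissecting out the gonads also helps.

Check the rearing temperature too. New lines are often kept at 24 to 25°C to limit silencing, but that can leave the gonad core with only specks or no granules after heat shock. This may not hold for your protein, but if yours grew warm, raise the next batch at 20°C from hatching.

On that attempt, include unheated mCherry worms and a known granule reporter reared at 20°C and heated alongside, all as young adults. Image within five to ten minutes of removal from the heat, because granules can dissolve during recovery.

If the known reporter also fails, suspect the heat shock. Air incubators warm plates slowly, so use sealed plates in a water bath, check it with a thermometer, and try three hours as well as two.

If the reporter works but mCherry stays diffuse, look at the line itself. Compare it with untagged worms at the same exposure, since similar haze would mean weak or silenced expression, and you should try another isolate or an earlier thaw. If expression is good, stain for the native protein in heated wild type, if you have an antibody. Granules there would suggest the fusion is interfering, so move the tag to the other end or switch to GFP.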